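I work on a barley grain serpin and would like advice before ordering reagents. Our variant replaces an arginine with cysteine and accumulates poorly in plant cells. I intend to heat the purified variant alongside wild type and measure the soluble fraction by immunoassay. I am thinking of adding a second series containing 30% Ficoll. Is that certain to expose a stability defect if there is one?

No. Buffer alone can miss a weakness that appears in Ficoll, but that is known for a yeast-expressed, cysteine-adding C1-inhibitor variant and may not extend to barley serpins.

Poor accumulation still makes the extra tubes worthwhile. Heat both proteins for two hours across your temperatures, with and without 30% Ficoll. Try equalising Ficoll before spinning, then express soluble antigen relative to matched 4 °C samples. If only Ficoll separates them, confirm by native PAGE and retain both media. If neither medium does, keep the variant under suspicion and test its activity next.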